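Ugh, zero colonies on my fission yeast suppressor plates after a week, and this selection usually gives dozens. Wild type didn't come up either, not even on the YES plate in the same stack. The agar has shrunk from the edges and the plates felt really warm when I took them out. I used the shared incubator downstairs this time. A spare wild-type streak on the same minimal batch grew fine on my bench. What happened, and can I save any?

Your plates most likely overheated. Fission yeast struggles above about 36°C, and a hot incubator explains both the shrunken agar and the blank YES control. Your bench streak largely clears the medium. Drying may have contributed, but wild type on YES should have grown first.

- Check that shelf overnight with a min/max thermometer, and ask whether anyone changed the setting.
- Try the plates at 25 to 30°C for a week, boxed with damp tissue. Recovery is unlikely, especially if the YES plate stays blank, and any colonies need retesting on fresh selection.
- Start fresh cultures today, since this run says nothing about suppressor frequency. Use thick, loosely bagged plates at your usual temperature, verified, and check the YES control after two or three days to catch trouble early.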